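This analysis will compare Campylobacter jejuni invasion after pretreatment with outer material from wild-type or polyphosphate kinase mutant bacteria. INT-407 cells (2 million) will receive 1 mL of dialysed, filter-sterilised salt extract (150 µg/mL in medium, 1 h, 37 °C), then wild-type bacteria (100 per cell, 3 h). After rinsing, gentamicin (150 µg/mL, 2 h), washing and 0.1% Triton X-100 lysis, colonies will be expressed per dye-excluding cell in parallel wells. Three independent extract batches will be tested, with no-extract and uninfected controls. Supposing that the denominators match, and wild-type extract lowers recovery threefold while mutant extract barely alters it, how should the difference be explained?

The difference is best explained by an inhibitory activity in wild-type extract that is reduced or altered when polyphosphate kinase is missing. Every infected well receives the same wild-type bacteria, and both extracts are applied at the same concentration, so the contrast reflects what the extracts contain.

A toxic extract could mimic protection by detaching cells or letting gentamicin through damaged membranes. However, that would require losing or permeabilising roughly two thirds of the cells, and the matching counts of dye-excluding cells rule out damage on that scale. Dialysis removes the extraction salt from both preparations, and agreement across three batches would make a preparation accident unlikely.

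We will therefore report that wild-type extract reduces viable intracellular bacteria to about a third of the no-extract level, while mutant extract largely lacks this effect. Competition for host binding sites is a plausible mechanism, although the assay does not separate reduced attachment from reduced entry or early intracellular survival. An adhesion assay and fractionation of the extract would identify the step and the component responsible.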